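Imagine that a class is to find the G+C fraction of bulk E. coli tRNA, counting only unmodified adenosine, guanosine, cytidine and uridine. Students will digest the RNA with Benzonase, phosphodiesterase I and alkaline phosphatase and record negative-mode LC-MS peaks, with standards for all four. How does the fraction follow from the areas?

Within the linear range, a blank-corrected peak area equals the response factor times the amount of free nucleoside. Dividing area by the standard's slope therefore gives the free amount. That falls short of the total for mnm5s2U and its geranyl and seleno relatives, which emerge partly as dinucleotide and a +154 Da product. The class counts only canonical nucleosides, which give no extra forms of their own, so the free amounts serve directly. Calculate A, G, C and U from their respective slopes and report (G + C)/(A + G + C + U).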